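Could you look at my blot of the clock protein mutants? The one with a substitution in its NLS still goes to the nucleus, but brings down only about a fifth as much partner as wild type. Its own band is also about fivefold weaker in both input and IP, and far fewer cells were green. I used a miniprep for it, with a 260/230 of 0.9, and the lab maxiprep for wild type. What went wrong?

Going by your description, the mutant most likely just transfected poorly because of the miniprep. A fifth as much bait bringing down a fifth as much partner is about the same recovery per bait as wild type, so there is no evidence of a binding defect here.

Far fewer green cells points to DNA delivery. A 260/230 of 0.9, against the usual 2.0 or so, suggests guanidine or other carryover, and minipreps also tend to carry more endotoxin and give overestimated concentrations. Prepare both plasmids side by side with an endotoxin-free midi or maxi kit, measure them with a fluorescent dye assay if you can, and run 200 ng of each on a gel to confirm similar amounts of supercoiled DNA. If you're in a hurry, ethanol precipitation with two 70% washes will remove salts, though not endotoxin.

Before repeating the IP, transfect a well with each new prep and one with the old miniprep, then compare green cells and bait levels at 24 to 48 hours. If the new mutant prep matches wild type, you have your answer.

If it stays low, sequence the whole plasmid, since mutagenesis can introduce changes elsewhere. The other possibility is a less stable protein, which could also reduce the green count if GFP is fused to it. A cotransfected red marker will separate that from poor delivery, and a cycloheximide chase over about eight hours will test it directly. In that case, reduce the wild-type DNA until bait levels match, making up the total with empty vector.

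For the real comparison, quantify partner relative to bait in the IP across three independent transfections, using unsaturated exposures. If you have samples left, you can get a preview now by running one fifth as much wild-type IP beside the mutant. The nuclear localization needn't worry you, since a single substitution often leaves an NLS working, and a second NLS or a partner can also bring the protein in.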